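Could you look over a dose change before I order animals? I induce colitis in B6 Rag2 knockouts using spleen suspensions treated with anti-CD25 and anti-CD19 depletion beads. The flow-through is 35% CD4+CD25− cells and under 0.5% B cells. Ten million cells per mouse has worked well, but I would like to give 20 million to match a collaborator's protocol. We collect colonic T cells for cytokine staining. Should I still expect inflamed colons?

Yes, go ahead with 20 million. Raising the dose can prevent colitis when roughly 6 million conventional CD4 cells arrive with both residual CD25−Foxp3+ cells and abundant B cells, which together restore regulation. You will give 20 million × 0.35 = 7 million CD4+CD25− cells, but your CD19 beads remove the B cells that converted regulatory cells need to accumulate. Your transfer should therefore behave like purified CD4 cells, which cause disease at that dose. Run your normal purity check, monitor weight and condition, and harvest with histology as usual.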